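A genetic driver is meant to let fly researchers alter one class of cell. VGAT-Gal4 supposedly targets neurons releasing the transmitter GABA, but in larvae it also reaches insulin-producing cells that regulate growth. A change in body size can thus be blamed on the wrong neurons.

Heart researchers face something similar. Smooth muscle actin identifies activated fibroblasts, the scar-making cells, in mammals. In injured zebrafish hearts whose regeneration is chemically blocked, the extra stained cells lack a fibroblast label. Both tools select more than their users intend.

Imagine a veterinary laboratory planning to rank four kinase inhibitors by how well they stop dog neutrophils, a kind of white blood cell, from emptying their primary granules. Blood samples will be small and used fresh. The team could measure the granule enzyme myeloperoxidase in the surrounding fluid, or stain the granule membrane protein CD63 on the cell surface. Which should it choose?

Staining depends on a badge that others may wear, letting their activity count as the target's. CD63 is the badge here, and other vesicles are the unintended wearers. They probably explain why, in mouse cells, disrupting one pathway can halt enzyme release yet only halve CD63, while disrupting another affects both alike. If dogs are similar, the best drug could lose.

The team should rank on released enzyme over at least three experiments, staining the same cells for viability and CD63 to check agreement. Kinase disruption can also lower CD63 at rest, so every drug needs its own unstimulated sample, subtracted before comparison with untreated cells.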